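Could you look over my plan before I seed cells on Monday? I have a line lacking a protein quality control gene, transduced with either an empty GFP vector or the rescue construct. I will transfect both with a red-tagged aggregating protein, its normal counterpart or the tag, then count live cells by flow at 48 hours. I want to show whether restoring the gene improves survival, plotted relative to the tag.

Add reagent-only wells for both lines, and use them as your first denominator. Calculate V(construct) / V(reagent only), where V is the live fraction, for all three plasmids within each line. Your knockout, already expressing GFP, may die from the red tag alone. Dividing by that lowered value would flatter its survival and shrink the apparent rescue. This is not established for every gene, so let your controls decide. If the tag scores about one in both lines, plot as planned. Otherwise, keep the reagent denominator and show both controls beside the aggregating protein.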